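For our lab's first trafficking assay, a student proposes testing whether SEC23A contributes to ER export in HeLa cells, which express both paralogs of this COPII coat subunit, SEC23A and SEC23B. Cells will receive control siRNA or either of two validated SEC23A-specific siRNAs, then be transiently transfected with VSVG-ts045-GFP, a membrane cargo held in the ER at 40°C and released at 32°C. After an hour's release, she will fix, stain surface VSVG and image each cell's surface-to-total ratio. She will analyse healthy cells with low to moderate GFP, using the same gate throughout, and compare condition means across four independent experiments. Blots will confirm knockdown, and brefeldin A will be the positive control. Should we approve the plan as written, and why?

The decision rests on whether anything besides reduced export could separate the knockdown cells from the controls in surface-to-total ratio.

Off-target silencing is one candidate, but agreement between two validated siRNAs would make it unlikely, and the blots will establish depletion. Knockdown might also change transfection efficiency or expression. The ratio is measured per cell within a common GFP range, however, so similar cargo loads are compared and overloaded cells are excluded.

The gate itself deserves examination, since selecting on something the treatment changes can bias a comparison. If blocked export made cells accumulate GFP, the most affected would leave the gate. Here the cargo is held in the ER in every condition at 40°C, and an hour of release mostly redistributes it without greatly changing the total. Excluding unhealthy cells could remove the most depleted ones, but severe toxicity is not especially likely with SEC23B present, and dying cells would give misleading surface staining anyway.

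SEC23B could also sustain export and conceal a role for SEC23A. In which cells would it do that best? Removing one of two overlapping paralogs lowers export capacity without abolishing it. A cell with little cargo may stay within what SEC23B can handle and deliver it almost normally. A cell with a large stock, released all at once at 32°C, is more likely to exceed the reduced capacity and fall behind its control. Any defect should therefore grow with cargo load.

Total GFP measures that load, so the gate matters even if no cell moves across it. By keeping only low to moderate expressers, she selects the cells in which compensation should work best. Brefeldin A blocks traffic at any load and the blots show only depletion, so every control could pass alongside a false negative. Pooling all cells would also dilute an effect confined to a bright minority.

I would approve the plan only with a revised analysis. She should keep healthy cells across the whole GFP range, imaged without detector saturation, and fix low, medium and high classes with identical boundaries across conditions. She should then compare knockdown with control within each class, using the four experiments as replicates and the high class as the main comparison. I expect the clearest inhibition there, although I cannot predict its size.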